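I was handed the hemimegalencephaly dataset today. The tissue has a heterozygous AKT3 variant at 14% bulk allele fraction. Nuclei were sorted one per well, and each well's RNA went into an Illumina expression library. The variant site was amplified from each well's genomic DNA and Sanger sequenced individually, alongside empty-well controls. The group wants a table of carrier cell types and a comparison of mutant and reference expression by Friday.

Do these genotypes need a second tier of evidence? I would want one if they came from nanopore amplicons of pooled 10x cDNA. There, barcode matching and consensus can produce too many mutants, possibly through chimeras or misread tags. I would then assign carrier types using only UMIs also seen for the gene in Illumina data, and save the looser calls for expression within those types.

Here, though, each genotype comes from genomic DNA amplified and read separately for one well. No barcode or UMI has to link an allele back to its nucleus, so there is nothing for a UMI match to verify. One ordinary call set will do.

I will inspect the traces and blanks, exclude failed wells, and join genotypes to expression profiles by plate position. I expect around 28% mutant nuclei, allowing for sampling and allelic dropout. Then I will tabulate carriers by cell type with confidence intervals and compare expression within adequately sampled types. Any mutant microglia with clean traces and clear identities stay in the table.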